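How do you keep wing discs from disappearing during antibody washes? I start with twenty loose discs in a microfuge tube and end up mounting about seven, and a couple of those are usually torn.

Leave the discs attached to the carcass until you mount them. Loose discs are nearly invisible, settle slowly and stick to plastic, so most of yours are probably leaving in the pipette tip.

1. Tear each larva in half in cold PBS and turn the front half inside out over your forceps. Remove the gut and most of the fat, but leave the main tracheal trunks, since the wing discs sit alongside them.
2. Fix 10 to 15 carcasses per tube in 4% formaldehyde for 20 minutes at room temperature.
3. Wash three times for 10 minutes in 1 ml of PBS with 0.1% Triton, rocking gently. Let the carcasses sink before each change, without spinning.
4. Remove liquid with a P200 against a dark background, leaving about 50 µl behind. Expel it into a glass dish so you can rescue anything you've picked up.
5. After the final wash, equilibrate in 50% glycerol and move the carcasses to a drop of mounting medium on the slide. Free the discs with fine needles, touching only the stalk or attached trachea, and clear away the debris.
6. Lower the coverslip onto spacers, such as strips of double-sided tape, and avoid sliding it. That and keeping forceps off the pouch should prevent most tears.

If your protocol needs isolated discs, stain them in a glass well dish and change solutions under the dissecting scope, where you can watch the tip. Keep the dish in a humid box for overnight steps. Fine mesh baskets moved between wells are better for large batches, though they need more antibody.

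Whenever you do pipette loose discs, use a cut tip rinsed in 1% BSA. They're stickiest in plain PBS, so add 0.1% BSA to any washes that must stay free of detergent.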